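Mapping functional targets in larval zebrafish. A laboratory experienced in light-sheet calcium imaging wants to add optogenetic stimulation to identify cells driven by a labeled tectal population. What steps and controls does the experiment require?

Express a red-shifted opsin such as ChrimsonR in the tectal population, with pan-neuronal nuclear GCaMP, and image paralyzed, agarose-embedded nacre larvae at 5 to 7 dpf. Keep 488 nm power low and away from the eyes, since it also activates Chrimson.

Calibrate targeted 590 to 630 nm stimulation against the tectal cells' own responses, then deliver 10 to 20 trains of about one second, 30 to 60 seconds apart. Two-photon holography is better for single cells.

The essential control is identically stimulated opsin-negative siblings, because larvae see red light. Add off-target illumination and sham trials, and discard frames contaminated by stimulation light.

Identify responders against shuffled timing, register to Z-Brain or mapZebrain, and require consistency across fish. Responders may be indirect, so test key connections with tracing and electrophysiology.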